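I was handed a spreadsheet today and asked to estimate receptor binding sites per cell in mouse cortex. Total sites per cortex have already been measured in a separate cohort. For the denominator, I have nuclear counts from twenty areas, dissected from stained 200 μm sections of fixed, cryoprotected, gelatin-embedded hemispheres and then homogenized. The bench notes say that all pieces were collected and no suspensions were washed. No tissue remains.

My denominator is probably too small. Sectioning and microdissection can invisibly lose 25-30% of nuclei, so dividing by the raw sum would inflate sites per cell by around 40%. Ideally I would scale by each animal's intact opposite cortex count divided by its regional sum. Lacking that, I will multiply the counts by 1.4, which suits this preparation, before dividing. That borrowed factor has little evidence behind it, so I will label the result an estimate, carry at least 1.25-1.6 through the calculation, and request a few paired hemispheres to check it.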